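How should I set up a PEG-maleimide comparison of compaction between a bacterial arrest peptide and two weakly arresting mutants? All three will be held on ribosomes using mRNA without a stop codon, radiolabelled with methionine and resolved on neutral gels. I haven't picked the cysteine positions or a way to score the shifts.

**Best answer**

Most people would worry about weak stallers finishing translation and leaving, but your nonstop mRNA holds them in place.

Think instead about comparing a signal with two inputs: whichever sample has less of the incidental one will seem to differ in the interesting one. Slow-growing yeast, for instance, gain little volume before committing to division, and so seem to commit early even when their timing is normal.

Your shift depends both on burial and on how well that construct labels when exposed. Extended variants can top out near 25% while a compact wild type reaches 40–50%, so "less label, more compact" can get things backwards.

Score the position of the drop relative to each construct's own plateau. Space single cysteines five residues apart, from 20 to 45 residues from the P site. Calculate shifted/total, divide by the plateau, and report the interval containing 0.5. The chain that hides more residues is more compact.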